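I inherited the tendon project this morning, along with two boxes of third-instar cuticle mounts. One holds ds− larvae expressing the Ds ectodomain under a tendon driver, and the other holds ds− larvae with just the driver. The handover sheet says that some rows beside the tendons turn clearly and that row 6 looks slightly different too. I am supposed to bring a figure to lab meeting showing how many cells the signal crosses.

Whether I say one cell or two rests on row 6, and these slides cannot tell me why it moved. Distant rows can depart from a mutant baseline even without Fat, when no Ds–Ft bridge can form. Taking the last altered row could double my answer.

So my first job is a cross that puts the identical driver and ectodomain construct into ft− animals. I also need ft− with driver alone. I cannot borrow the ds− baseline, since the mutants already differ, especially in rows 2–4. These two genotypes come before any wild-type positive control, and all four need matched backgrounds.

I will stay with third instars, because final polarity in first instars hardly depends on this system. Five larvae per genotype is my minimum, and their variance will tell me how many to add.

Next I will map distances. Rows 1, 2, 4 and 5 touch tendons, and rows 0 and 6 are two cells out. Row 3 has a source on each side, so I will set it aside. I need cell outlines to catch tendon gaps and crooked rows.

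With the slides coded, I will score each row in each larva as (anterior − posterior)/(all denticles), keeping sideways ones in the total. Then I will calculate this, with a confidence interval across larvae:

Specific effect = (ds− with construct − ds− baseline) − (ft− with construct − ft− baseline).

My range is the greatest distance with a specific turn toward the tendon, provided the cells in between respond too.

Two checks remain. The ft− rows touching tendons should show no clear repolarisation. Also, row 6 should track row 5, and row 0 should track row 1, if anything is being relayed.

If only neighbours pass, I will write "no detectable propagation". Weak relay could still hide in a small sample, and I am assuming similar nonspecific effects in both mutants.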